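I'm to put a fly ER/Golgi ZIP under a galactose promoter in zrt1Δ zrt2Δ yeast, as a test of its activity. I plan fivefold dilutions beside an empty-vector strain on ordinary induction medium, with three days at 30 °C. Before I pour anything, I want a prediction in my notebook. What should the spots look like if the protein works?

This protein brings nothing in from outside. It relocates what is already there, and relocation needn't help a deprived cell, because one compartment can end up with too little and another with too much.

Zinc should pass from the secretory pathway into the cytosol. It's tempting to predict better growth in an uptake mutant, but then I'd read weak spots as a failed, toxic construct. Logic alone won't give me the direction. What is known, from just one insect ZIP, is that growth can get worse, apparently because the cytosol receives more zinc than it can handle. So weaker spots are quite plausible, and I'd log them as unresolved.

To interpret them, I'll also pour induction plates with 20 µM TPEN, or less if the vector strain can't cope. This chelator works inside cells, so if excess zinc is the problem, the ZIP strain's own growth should improve. Adding 3 mM ZnCl₂ should do the opposite, but so might any second insult to ailing cells. My tentative prediction is poor growth on plain galactose and recovery on TPEN, with the recovery serving as the evidence for transport.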